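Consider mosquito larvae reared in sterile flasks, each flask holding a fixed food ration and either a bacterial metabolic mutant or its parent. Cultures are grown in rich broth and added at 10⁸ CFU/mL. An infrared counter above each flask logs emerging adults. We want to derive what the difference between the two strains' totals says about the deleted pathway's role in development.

The telling detail is that the bacteria arrive already numerous and well fed. Write the larval nutrient supply as S = cN + P, where N is cells added, c is nutrient carried per cell, and P is production from food. Emergence plateaus once S suffices, so large cN can conceal reduced P from any counter. Dropping to 10³ CFU/mL shrinks cN 100,000-fold. Therefore compare washed strains at both doses, confirming that the parent still works and that mutant counts in water and larvae match it. A remaining deficit implicates P. This mechanism is inferred, so test each pathway.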